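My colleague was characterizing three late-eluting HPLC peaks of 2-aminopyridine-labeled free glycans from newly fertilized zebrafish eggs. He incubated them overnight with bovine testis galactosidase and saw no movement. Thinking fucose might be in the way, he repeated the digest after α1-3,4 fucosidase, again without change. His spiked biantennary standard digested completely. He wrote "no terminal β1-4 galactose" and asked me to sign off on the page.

I would not sign yet. Zebrafish egg glycans can carry an extra β1-4 galactose on the galactose of Lewis x. This cap resists the bovine enzyme despite having the advertised linkage, and it blocks the fucosidase too. His double negative is therefore a reason to suspect the very residue he ruled out. The standard only shows activity on galactose attached to GlcNAc.

He should first obtain each composition by LC-MS, using [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076. Next he should flag hexoses beyond three core mannoses and one galactose per antenna. Free egg glycans often have a single core GlcNAc, so two Lewis x antennae fit Hex5HexNAc3dHex2, calculated at m/z 1808.69. Ions at 1970.75 or 2132.80 would suggest one or two caps, although extra mannose or different branching could mislead him.

He should then digest fresh aliquots beside inactive-enzyme controls, using a β1-4-specific galactosidase, since bovine enzyme sensitivity also fits β1-3. Before believing any negative, he must test that enzyme on a known Galβ1-4Gal glycan. The *Streptococcus pneumoniae* enzyme may cleave the cap, but he cannot assume so.

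Resistant peaks get fucosidase followed by galactosidase, where successive losses of 146 and 162 Da would support uncapped, fucosylated antennae. Remaining peaks and partial products go to MS/MS. A Hex2HexNAc1dHex1 antenna fragment supports a cap but leaves its linkage open. If he has a cap-validated enzyme, he should apply it first, then fucosidase, then galactosidase again, confirming each loss. Failing that, he needs authentic standards or methylation analysis and NMR.

He can write "present" once specific digestion or structural evidence shows the terminal linkage. "Absent" requires exclusion for every peak by composition, structure or digests validated on both capped and fucosylated antennae. The resistances are qualitative observations with no established miss rate. For now, his page should read "resistant, unresolved."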